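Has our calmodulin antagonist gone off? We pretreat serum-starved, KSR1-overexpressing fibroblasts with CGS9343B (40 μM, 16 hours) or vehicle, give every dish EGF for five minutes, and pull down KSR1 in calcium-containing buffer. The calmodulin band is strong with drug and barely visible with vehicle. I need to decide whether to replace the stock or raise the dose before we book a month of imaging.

**Best answer:** Do neither yet, because working drug can give that pattern. EGF releases calmodulin from KSR1 within about a minute. CGS9343B blocks the release while leaving resting binding alone, and the difference can outlast hours on beads.

Your stimulated lanes cannot distinguish this from increased resting binding. Run a drug-free EGF time course, then compare vehicle and drug, each with and without EGF. Divide calmodulin by precipitated KSR1. If resting ratios match and only vehicle falls, keep your stock and dose. The evidence is limited to one overexpressing line, so check before booking.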